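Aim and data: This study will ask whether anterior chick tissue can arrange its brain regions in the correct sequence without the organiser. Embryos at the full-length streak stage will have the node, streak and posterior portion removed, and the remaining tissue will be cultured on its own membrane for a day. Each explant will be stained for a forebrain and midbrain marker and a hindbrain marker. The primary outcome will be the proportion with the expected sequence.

Final marker positions arise from both patterning and tissue movement. With the midline open, the neural plate halves collide and fold back, often reversing the sequence mechanically. Either the gap does this unaided or room to spread helps it along, so we will remove both.

Cut edges will be pushed into contact, and a close barrier of spots will be burned around each explant with a 250°C soldering iron. This combination preserves order for a day at this stage. We will score explants expressing both markers against their recorded starting axis. If any still reverse, we will film others for reopening before inferring faulty patterning.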